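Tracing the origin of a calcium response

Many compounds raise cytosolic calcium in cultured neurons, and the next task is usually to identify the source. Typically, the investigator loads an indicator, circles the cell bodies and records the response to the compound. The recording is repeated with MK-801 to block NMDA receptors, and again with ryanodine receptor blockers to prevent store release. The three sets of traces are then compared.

A quick verdict of "stores only" can overlook substantial NMDA receptor influx. Even when MK-801 does nothing and store blockade removes the response, both observations describe only the store-rich soma. Entry can proceed unseen, probably along dendrites, where the receptors concentrate.

Three additions guard against this error. Analyse neurites, somata and the entire cellular field separately, expressing each background-corrected signal as its change divided by its baseline. Apply a concentration series, because an influx component may become visible in somata only at higher doses. Above all, verify negative results with a direct influx assay. Incubate with ⁴⁵Ca and compound for ten minutes, wash with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count.

MK-801 by itself can roughly halve resting uptake, so express block as 1 − (compound with blocker − blocker alone)/(compound − vehicle). Block by MK-801 indicates direct or indirect NMDA receptor involvement.

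How widely this discrepancy occurs is uncertain, and neurite imaging is not a validated replacement for uptake. Somatic measurements remain adequate for questions confined to somatic calcium.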